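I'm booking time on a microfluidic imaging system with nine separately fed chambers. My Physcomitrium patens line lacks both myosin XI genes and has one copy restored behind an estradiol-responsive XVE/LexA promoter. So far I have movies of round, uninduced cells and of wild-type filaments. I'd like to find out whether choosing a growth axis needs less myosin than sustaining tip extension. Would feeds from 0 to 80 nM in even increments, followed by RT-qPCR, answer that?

Your first increment could jump over both transitions. In chambers, as on plates, rescue may be complete below 1 nM, and distinct states can sit twofold apart. Feed solvent alone, then 0.02, 0.07, 0.2, 0.4, 0.6, 0.9, 5 and 1,000 nM to the remaining chambers. Sensitivity varies by line, so you need that last chamber before concluding that induction has saturated or failed. Any extra expression or rescue there calls for titration across 1–1,000 nM. Read thresholds from the movies. Low-dose transcripts may be unresolvable, and maximal expression may fall short of both native genes combined.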